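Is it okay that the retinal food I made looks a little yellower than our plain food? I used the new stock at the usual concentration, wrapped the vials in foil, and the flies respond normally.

Yes, that's fine. All-trans-retinal is yellow, so it normally tints the food, and the shade can vary a little between stocks and batches. Your flies responding normally is the best evidence that it's working.

Keep using it, with spare vials wrapped in the fridge and the stock in small, dark aliquots at −20 °C.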